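One gene copy, I would have said, skimming the annotation of certain methane-oxidising microbes. Yet there can be two. The assembled DNA ends partway through one of them, and the gene finder ignores a remnant that no longer looks like a gene.

My reading on amyloid has a similar pattern. Dyes that reveal plaque cores in one inherited prion disease leave them unlit in another, possibly owing to a different fold. In both cases, a negative excludes only what the tool can recognise.

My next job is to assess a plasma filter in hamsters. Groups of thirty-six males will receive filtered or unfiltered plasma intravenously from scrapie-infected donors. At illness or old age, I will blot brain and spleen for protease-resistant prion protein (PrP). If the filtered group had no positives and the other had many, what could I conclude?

My blot corresponds to the gene finder, and an unusual infection to the skipped remnant. In mice, vCJD blood, especially plasma, can cause deposits detectable only by cord immunohistochemistry, or transmissible illness without detectable abnormal PrP. Whether hamster scrapie does so needs checking. I could conclude that classical disease was reduced, but claiming full protection might overrate the filter.

I will immunostain cervical, thoracic and lumbar cord from all animals, since even healthy old mice can have deposits. I will also record weakness and score brain and cord lesions blind against age-matched uninfected controls. Deposits will count as infection, and unexplained signs or lesions as suspected disease. If protection is real, it should persist when I include both.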